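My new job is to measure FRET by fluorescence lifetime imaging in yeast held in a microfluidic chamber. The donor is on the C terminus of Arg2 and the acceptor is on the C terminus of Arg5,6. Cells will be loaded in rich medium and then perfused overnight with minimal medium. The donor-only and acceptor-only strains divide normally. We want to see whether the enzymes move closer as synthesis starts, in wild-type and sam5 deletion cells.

My controls each carry one tag, but my signal comes from cells carrying two. That combination can create an arginine auxotroph, so the medium switch might give me a film of starvation.

Could processing protect me? The acceptor should leave with the reductase, sparing the kinase that Arg2 binds. Yet this pair can fail anyway, which means a contact map cannot vouch for an assembly. Nor can one genotype vouch for the other. Losing SAM5 can remove this defect, so I could end up comparing starving cells with growing ones. Moving the donor to Arg7 could make the mutant fail instead.

Before booking the microscope, I will spot washed tenfold dilutions of untagged, donor-only, acceptor-only and dual strains of both genotypes on rich agar and minimal agar with or without 1 mM arginine. The evidence covers only one strain background, so I will check independent isolates of mine. I also want growth to continue after redilution in liquid minimal medium.

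If only dual cells need arginine, I will redesign a fusion and retest. Perfusing arginine would suppress the process I want to watch.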